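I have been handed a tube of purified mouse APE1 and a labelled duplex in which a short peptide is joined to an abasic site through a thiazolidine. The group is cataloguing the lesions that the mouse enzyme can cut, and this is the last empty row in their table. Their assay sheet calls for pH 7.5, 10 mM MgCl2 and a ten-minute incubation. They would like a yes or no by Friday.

A no from that sheet would tell me little. Human APE1 barely cuts this kind of adduct in that buffer, even at micromolar levels, yet about 20 nM works at pH 6.8 with 0.1 mM MgCl2. I cannot assume the mouse enzyme matches, so I need both buffers. Magnesium matters most, which means I must allow for EDTA in my stocks.

I will anneal just before use, titrate from 0.1 to about 600 nM at 30°C, and sample over 40 minutes. If the rate levels off, I will wait longer instead of adding protein. On 20% urea-PAGE I will follow the adduct band's share of the lane, since stray AP DNA gives the same 5′-labelled product.

To write yes, I need more loss than in enzyme-free and EDTA controls, plus a 3′-labelled fragment that runs behind the AP product because it retains the peptide. To write no, both buffers must fail with excess enzyme and long incubation while plain AP DNA is cut. Either way, the table needs a buffer column.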